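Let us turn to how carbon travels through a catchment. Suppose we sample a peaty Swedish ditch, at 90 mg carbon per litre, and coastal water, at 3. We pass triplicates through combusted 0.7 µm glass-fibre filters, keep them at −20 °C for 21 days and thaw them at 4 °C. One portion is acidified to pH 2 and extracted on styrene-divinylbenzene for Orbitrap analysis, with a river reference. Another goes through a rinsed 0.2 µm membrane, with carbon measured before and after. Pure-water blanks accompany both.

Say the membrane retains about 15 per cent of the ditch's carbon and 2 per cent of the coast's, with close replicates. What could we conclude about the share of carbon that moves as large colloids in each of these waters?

I start with what the membrane measures, which is carbon that passed 0.7 µm on sampling day but is caught at 0.2 µm three weeks later. That is 13.5 mg per litre for the ditch and 0.06 for the coast. The membrane cannot tell me when that material became large.

In between, the water was frozen. Growing ice excludes solutes and concentrates them in small pockets of liquid. In a peaty ditch, rich in humic matter and probably iron, that encourages flocs which often fail to redisperse on thawing. Could this account for 15 per cent? Losses of roughly that size are quite plausible in such dark water, whereas dilute coastal water, already depleted of its readily flocculated material, should change much less. The artefact would therefore follow the very contrast I hope to find.

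If neither water originally held any large colloids, I could still see substantial retention for the ditch and almost none for the coast. Replicates would agree because they froze alike, and pure-water blanks would be clean because they contain nothing to aggregate. The Orbitrap would not settle it, since it sees only the extractable, ionisable fraction and says nothing about native particle size.

I also wonder about adsorption to the membrane. Taking up 13.5 mg per litre seems unlikely with a low-binding filter and a reasonable volume, but the coastal 0.06 is comparable to both small sorption losses and ordinary analytical error.

So I cannot conclude that 15 per cent of the ditch's carbon travels as large colloids, or that its share exceeds the coast's. That figure describes thawed water and is probably inflated, perhaps mostly created, by freezing. The coast shows little detectable carbon in this operational 0.2–0.7 µm window. To get the native shares, I would do the membrane step on fresh, unfrozen water within hours, with a frozen split alongside to measure the artefact.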